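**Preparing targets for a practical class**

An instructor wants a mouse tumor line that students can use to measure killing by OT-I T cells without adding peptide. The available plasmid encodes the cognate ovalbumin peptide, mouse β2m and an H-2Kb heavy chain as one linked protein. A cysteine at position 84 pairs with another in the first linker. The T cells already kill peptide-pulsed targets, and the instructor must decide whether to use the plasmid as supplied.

Check the species of each MHC component first. Here the entire heavy chain and β2m are murine, so this conventional disulfide-trapped trimer can be used unchanged. Complete loss of recognition is a concern in HLA-A2/H-2Kb chimeras that combine mouse β2m with the trap or Y84A. Those are best begun with human β2m, native Y84 and H74L, although the decisive change is unknown. This plasmid has no human domains and needs no such redesign. Transduce the cells, confirm surface expression and compare killing with an irrelevant-peptide control as usual.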